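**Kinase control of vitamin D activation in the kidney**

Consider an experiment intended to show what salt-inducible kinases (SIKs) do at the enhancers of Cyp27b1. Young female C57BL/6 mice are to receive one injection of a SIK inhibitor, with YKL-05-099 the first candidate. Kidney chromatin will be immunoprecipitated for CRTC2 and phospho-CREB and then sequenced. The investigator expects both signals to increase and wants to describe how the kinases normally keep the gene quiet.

An animal can respond to a downstream inhibitor by raising the upstream hormone. YKL-05-099 increases serum parathyroid hormone (PTH) within about an hour, and enhancer phospho-CREB climbs severalfold. The unrelated inhibitor SK-124 does neither, although both drugs recruit CRTC2. PTH probably accounts for the difference, since it activates protein kinase A, which phosphorylates CREB. Broader kinase inhibition or the acidic vehicle could also contribute. A single drug-versus-vehicle comparison therefore cannot assign the response to SIKs.

Make SK-124 the primary inhibitor, and collect serum with every tissue sample.

1. **Set up the groups.** Give SK-124 (40 mg/kg in 15% hydroxypropyl-β-cyclodextrin) or YKL-05-099 (30 mg/kg in PBS with 25 mM HCl) intraperitoneally. Add a PTH group and a matched vehicle for each treatment.
2. **Follow the hormones.** Findings vary among laboratories, so measure PTH at 0.5, 1 and 3 hours and at harvest in both drug and vehicle groups. Normal calcium and phosphate do not exclude a rise. Include FGF23, a suppressor of the gene that increases with either drug.
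3. **Act on the serum.** Flat PTH makes this confound unlikely. If vehicle raises it, change the vehicle or handling. If only the drug does, block the hormone or use another inhibitor.
4. **Time the harvest.** Take chromatin 30 minutes after PTH, whose phospho-CREB response is over by one hour. For inhibitors, take chromatin at one hour and mRNA at three, expecting a third to half of PTH's mRNA response.
5. **Quantify binding.** Divide treated by vehicle normalized read density, checking raw counts because low baselines exaggerate ratios. CRTC2 follows SIK inhibition by either drug or hormone, while phospho-CREB follows upstream signaling.
6. **Compare treatments.** Effects common to both inhibitors are probably on-target, though possibly indirect. Those confined to PTH and the PTH-raising drug are probably hormonal, and proving this requires blocking PTH or its receptor.

Build the account of SIK function only from changes that also occur while PTH stays level.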